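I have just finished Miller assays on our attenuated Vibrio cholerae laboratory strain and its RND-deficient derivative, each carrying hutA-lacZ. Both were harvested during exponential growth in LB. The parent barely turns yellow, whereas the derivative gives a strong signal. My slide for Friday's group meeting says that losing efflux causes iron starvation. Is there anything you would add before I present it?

That slide probably mistakes envelope stress for starvation. In LB, efflux loss raises hutA through CpxR while other Fur-controlled genes hold steady. On Friday, claim only increased expression.

Next, run irgA, tonB1 and vibF fusions beside hutA, then repeat with cpxR deleted from both strains. A shared increase that survives deletion supports Fur derepression. A solitary hutA increase that disappears indicates Cpx, with no sign of starvation in this medium. Don't substitute an iron rescue, since supplying iron, like deleting vibF, also silences Cpx and would lower your signal either way.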